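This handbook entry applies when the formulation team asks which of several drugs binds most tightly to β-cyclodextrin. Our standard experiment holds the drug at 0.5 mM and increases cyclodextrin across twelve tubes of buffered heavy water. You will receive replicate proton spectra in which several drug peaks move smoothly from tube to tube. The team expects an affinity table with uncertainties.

1. Confirm fast exchange, then follow all resolved, nonexchanging drug protons, noting regions without a probe. Different drugs lack equivalent protons, and selecting one peak from each can reverse their order.

2. Fit every proton alone to δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P). Here P is total drug, L is total cyclodextrin and S = P + L + Kd. We use this form because the dissociation constant, Kd, is often near P. These fits are for diagnosis.

3. Check that curves bend toward a plateau. A line cannot separate affinity from shift amplitude, so it supports no rank.

4. Run several hundred refits, changing starting guesses and removing a random point, to reveal instability. Their scatter is too optimistic for error bars, which must come from replicates or bootstrapping.

5. Plot log Kd against the largest observed shift change for each proton. This is the most important inspection, because extreme constants often belong to small or nearly linear responses.

6. When only such responses disagree, or none do, fit one Kd across the drug's protons, with individual δ₀ and Δδmax values. Rank by it and list the per-proton range. Unlike a plain average, this fit favors the larger, more dependable shifts. Pooling is supported for cyclodextrin–drug complexes with Kd around 0.1–1 mM.

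7. When large, saturating responses disagree, list their apparent constants separately. Warning signs are patterned residuals in the shared fit or intervals for log Kd differences that exclude zero. Check pH, referencing and multiple occupancy, since competing 1:1 geometries would still give one Kd.

8. Rank roughly 10,000 bootstrap draws and tabulate the placings, so readers can see how secure each is.

9. Remove each proton in turn and rank again. Mark any reversal as probe-dependent and identify its source. Verify rankings that drive formulation decisions by another technique, such as calorimetry.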